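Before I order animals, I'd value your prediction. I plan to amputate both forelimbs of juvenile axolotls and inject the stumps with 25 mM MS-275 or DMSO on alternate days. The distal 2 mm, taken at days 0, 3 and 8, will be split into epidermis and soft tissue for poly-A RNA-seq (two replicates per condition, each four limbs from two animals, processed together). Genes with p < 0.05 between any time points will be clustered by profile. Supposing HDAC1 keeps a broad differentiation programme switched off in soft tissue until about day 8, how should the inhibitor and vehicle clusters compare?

If I imagine this giving a convincing but wrong answer, with agreeing replicates and normally regenerating DMSO limbs, I trace it back to the 2 mm cut. Vehicle limbs will grow a blastema, whereas inhibited limbs probably won't, so the same length could contain more mature muscle and cartilage under MS-275. That would resemble derepression without any cell changing its expression.

How large would that be? At day 3, neither group has appreciable outgrowth, so I'm comparing similar stumps. By day 8, an early blastema might occupy roughly a tenth to a quarter of the vehicle sample, giving mature transcripts an apparent advantage of about 1.1 to 1.3-fold under inhibitor, somewhat more if the blastema is RNA-rich. That could colour modest day 8 differences, but it wouldn't create a broad rise above baseline at day 3.

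I also wonder whether drug could reach a control limb through the circulation and shrink the contrast. Four limbs from two animals per replicate implies that both limbs receive the same treatment, so I can dismiss that.

On your supposition, then, I expect the soft tissue clusters to differ in timing. With vehicle, differentiation and morphogenesis genes should stay flat or fall at day 3, rising only around day 8. With MS-275, many of those same genes should move into clusters already elevated at day 3, then staying high or falling back. Epidermis need not show that shift. I'd treat day 3 as the clearest test of premature expression.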